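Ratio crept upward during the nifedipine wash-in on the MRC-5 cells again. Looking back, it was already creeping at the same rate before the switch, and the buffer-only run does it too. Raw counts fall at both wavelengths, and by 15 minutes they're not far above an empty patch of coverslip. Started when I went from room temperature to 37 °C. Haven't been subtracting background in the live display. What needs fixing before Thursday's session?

You need to fix dye loss and subtract the background. Assuming this is Fura-2, cells export it much faster at 37 °C, and as the signal fades, the displayed ratio drifts towards the ratio of the background. Nifedipine isn't responsible, given that the creep precedes it and happens in buffer alone.

Start with a saved run. Subtract the empty patch from each wavelength separately, frame by frame, and recalculate the ratio. If the early part flattens, background explains the creep. Discard the late stretch where counts approach background, since subtraction can't rescue it, and set up a background region for the live display.

For Thursday, the simplest fix is to return to room temperature, which already worked. If you need 37 °C, add probenecid to slow export, starting at 1 mM and going to 2.5 mM if necessary, in the loading, wash and recording solutions. The water-soluble sodium salt is easiest. The free acid needs dissolving in NaOH, so recheck the final buffer pH. Load and de-esterify at room temperature, and warm each coverslip for only about five minutes before recording. Probenecid also affects pannexins and some TRP channels, so use it in every condition and check that your usual response survives.

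Bleaching could be contributing, though it fits the temperature change less well. In a 15 minute buffer-only trial beforehand, compare the imaged field with an unexposed one at the end. If both are dim, the dye is leaving the cells. If the unexposed field is much brighter, reduce the excitation and image every five to ten seconds. Aim for a flat corrected baseline with counts still several times background. If probenecid fails or alters the response, try the leakage-resistant Fura-PE3, also sold as Fura-2 LeakRes.

Once the drift is sorted, keep the nifedipine reservoir and line wrapped in foil, so that a flat trace can't just mean that light has inactivated the drug.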